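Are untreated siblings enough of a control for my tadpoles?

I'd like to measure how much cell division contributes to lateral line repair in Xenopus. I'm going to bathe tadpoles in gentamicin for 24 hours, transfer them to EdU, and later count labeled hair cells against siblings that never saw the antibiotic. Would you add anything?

A hair cell ends up labeled when its precursor copied DNA while EdU was available, so your count reflects the hours you choose. In zebrafish larvae, labeling only after day-long gentamicin can miss the regenerative increase despite regrowth. That makes timing worth checking in tadpoles.

Give treated and untreated animals 24 hours of EdU, either during exposure or from washout, each followed by 48 hours without it. Confirm regrowth from total counts at washout and after recovery. Then keep the window showing extra labeled hair cells, or cover both if each does.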